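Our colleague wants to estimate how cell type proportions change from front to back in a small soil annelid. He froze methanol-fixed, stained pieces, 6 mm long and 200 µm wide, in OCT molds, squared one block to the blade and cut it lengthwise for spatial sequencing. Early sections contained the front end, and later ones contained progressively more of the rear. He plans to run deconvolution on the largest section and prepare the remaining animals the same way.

**Review:** Tissue that shifts rearward through the series indicates a worm frozen at a slant, which squaring the block cannot fix. His proportions would confuse depth with body position.

He should cut a blank OCT bed flat on the chuck and preserve its angle and rotation. Each remaining worm should be kept cold, cleaned of old OCT, laid fully against that bed and immediately frozen under chilled OCT. It will then lie parallel to the cut. Because RNA safety is only lightly documented, he should first compare integrity in moved and unmoved spares.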